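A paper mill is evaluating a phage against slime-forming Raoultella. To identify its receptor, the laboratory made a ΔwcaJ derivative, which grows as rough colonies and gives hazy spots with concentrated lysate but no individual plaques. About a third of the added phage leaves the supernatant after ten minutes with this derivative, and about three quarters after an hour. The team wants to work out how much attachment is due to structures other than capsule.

Binding keeps climbing on cells whose capsule loss was judged only by appearance. Consider what each observation measures.

Free phage decline roughly as P(t) = P(0) × exp(−kNt), where N is cell density and k reflects every structure that binds. Roughness shows only that bulk capsule has gone, so k may include leftover polymer, even without wcaJ. A modest k can remove most phage in an hour. One mutant's curve cannot separate these contributions, and another equally rough mutant might bind almost nothing. You must therefore vary the leftover material and observe it.

1. To vary it, compare the wild type with at least two different capsule mutants.
2. To observe it, extract about 10⁹ CFU of each with hot phenol and water. Remove protein and nucleic acid, precipitate with ethanol, ultracentrifuge away lipopolysaccharide (LPS), and dialyse.
3. Run 12% SDS-PAGE with alcian blue staining, and silver-stain LPS separately. Compare sizes, particularly above about 250 kDa, because increased LPS can hide capsule loss in a total.
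4. Since N and t both matter, match densities and sample through 60 minutes, including minute 10. Stop productive hosts before progeny emerge. Percent adsorbed is 100 × (1 − free titre / time-matched cell-free titre).
5. Record spots and plaques separately, because haze may reflect enzyme activity.

The decisive step is reading the gel beside the curves. If only mutants with large polymer accumulate phage, that polymer is the leading candidate. If a mutant keeps LPS and candidate proteins yet barely binds, those alone are probably insufficient. Binding without detectable polymer justifies testing another receptor with double mutants. Check assignments by complementation and neighbouring gene expression.

The evidence for this effect is limited, correlational and inconsistent across laboratories, so verify it in your Raoultella. Alcian blue is not capsule-specific, and any band needs confirming with capsule antiserum or a specific depolymerase.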